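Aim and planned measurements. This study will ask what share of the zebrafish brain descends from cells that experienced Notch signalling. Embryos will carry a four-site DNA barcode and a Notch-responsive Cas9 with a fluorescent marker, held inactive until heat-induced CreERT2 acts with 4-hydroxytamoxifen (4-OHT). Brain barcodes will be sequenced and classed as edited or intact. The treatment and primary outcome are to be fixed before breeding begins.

An intact barcode will count as evidence against past signalling, so Cas9 must be unlocked widely. Although Cre excision is permanent, one shock yields edits in only about a fifth of mappable brain barcodes in marker-positive fish. Three well-separated shocks look little better on a gel. We will therefore use an early shock followed by cycling, which yields about four-fifths.

Embryos aged 8 hours will spend 35 minutes at 37°C and then the night in 10 µM 4-OHT at 28.5°C. At 24 hours, each barcode carrier will enter its own PCR tube, holding 100 µl of 10 µM 4-OHT in embryo medium. Sixteen cycles will follow, each comprising 25 minutes at 37°C and 45 at 28.5°C, with a drug change after the fourth. Embryos will then rest for four hours in dishes of 10 µM 4-OHT at 28.5°C, and those expressing the marker will be raised.

Losses during cycling aren't established, so we will record deaths from the outset. Because cycling favours large deletions, we will tally unmappably short barcodes separately. The primary outcome will be edited barcodes divided by mappable barcodes, per fish.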